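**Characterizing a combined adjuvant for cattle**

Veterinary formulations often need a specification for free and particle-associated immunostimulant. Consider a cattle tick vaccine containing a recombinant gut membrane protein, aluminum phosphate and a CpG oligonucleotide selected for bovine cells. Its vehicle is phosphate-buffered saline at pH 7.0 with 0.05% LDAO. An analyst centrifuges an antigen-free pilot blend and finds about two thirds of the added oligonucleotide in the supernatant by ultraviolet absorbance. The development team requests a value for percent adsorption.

Subtracting free from total oligonucleotide measures adsorption only if the unbound material stays dissolved. LDAO at 0.05% can violate that assumption even at neutral pH and physiological ionic strength, without visible turbidity. Precipitation by protonated detergent is the likely explanation. Partial depletion beside a negatively charged mineral should therefore be treated first as possible detergent incompatibility, although some real binding may occur.

The essential safeguard is a reference lacking both aluminum and detergent. A vehicle control contains LDAO and may itself lose CpG, biasing the result in either direction. Support for the effect is limited to phosphate buffers and is inconsistent across laboratories, so each oligonucleotide and vehicle should be tested as follows.

1. Determine the final LDAO concentration, counting all stock solutions.
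2. At each intended pH, prepare replicate mineral-free CpG solutions with no detergent, the amount carried in with antigen, and the full vehicle amount.
3. Reproduce the manufacturing hold, or mix for two hours and refrigerate overnight. Centrifuge.
4. Measure A260 against corresponding blanks. Convert to concentration with the oligonucleotide's own absorptivity, since the factor of 25.6 per mg/mL per cm belongs to CpG 1018.
5. Calculate recovery = test concentration/detergent-free reference concentration. Trace any deficit by omitting components in turn.
6. Where recovery is complete within replicate error, introduce adjuvant and calculate percent adsorption = 100 × (1 − supernatant concentration/control concentration). Restrict isotherms to these conditions.
7. Measure the adjuvant's zeta potential without CpG. Substantial uptake by a negative surface warrants further scrutiny.

An incompatible vehicle may be improved by reducing LDAO, provided the antigen remains soluble. Even 0.001–0.004% can permit losses once antigen is included, so recovery must be confirmed in the final product and over storage. Alternatively, binding CpG to positively charged aluminum hydroxide in about 2 mM phosphate before adding protein appears to be protective.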